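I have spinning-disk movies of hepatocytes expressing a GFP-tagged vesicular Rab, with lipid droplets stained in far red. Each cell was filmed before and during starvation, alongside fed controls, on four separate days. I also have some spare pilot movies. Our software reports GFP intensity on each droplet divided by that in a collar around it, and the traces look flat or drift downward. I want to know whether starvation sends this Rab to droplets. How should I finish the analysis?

Find out where the GFP sits before interpreting those traces. Vesicles that gather beside a droplet contribute little to its mask but brighten the collar, so recruitment can make your ratio fall. A Manders coefficient would also overlook them.

1. Draw intensity profiles through droplets in fed and starved cells, early and late. If the GFP coincides with the droplet signal, a mask measurement is adequate. If its peaks lie to the side, apply the remaining steps to all conditions and time points.
2. Run median and top-hat filters on each channel, keeping the top-hat element larger than the objects of interest. Threshold to obtain two binary masks.
3. Move a square window across each frame, counting droplet pixels (m), Rab pixels (p) and pixels belonging to either (u).
4. Give each window the score min(m/p, p/m) × (m + p)/(2u), or zero if a channel is missing, and average the nonzero scores. Identical masks give 1, while equal neighboring areas give 0.5 despite having no overlap.
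5. Choose the window on pilot controls, trying 4, 8, 16 pixels and so on up to the cell's width. Lock the size that best separates them before analyzing the main movies, since tuning on those would exaggerate significance.
6. Calculate each cell's change from baseline, then compare fed and starved cells using daily means.
7. Repeat with other thresholds and track how many windows are excluded, because bleaching and shrinking droplets alter mask areas.
8. Measure vesicle-to-droplet distances and compare them with distances after randomly repositioning vesicles within the same cytoplasmic region. This tests whether crowding explains the change.

Support for the index is limited to overexpressed Ral proteins at mitochondria, so the distance check matters here and may serve just as well. Report no detectable movement only if proximity is also flat and a starvation marker responded. A rise shows that the Rab gathers near droplets, but cannot demonstrate docking or fusion.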